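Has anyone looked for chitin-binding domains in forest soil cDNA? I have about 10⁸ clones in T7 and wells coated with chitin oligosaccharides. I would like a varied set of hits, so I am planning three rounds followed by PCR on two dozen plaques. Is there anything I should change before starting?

Plan on eight rounds. Glycan panning may deliver only about 15-fold net enrichment each time, even with multivalent phage and sugar elution. After three, a single clone would sit near one in 30,000, invisible among 24 plaques. Use n = log(target odds / starting odds) / log(enrichment): climbing from 10⁻⁸ to 10% takes at least six rounds at that rate. Variety will shrink, so archive every pool. The rate is a thinly tested estimate, which you can check by tracking a known binder diluted into empty phage.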